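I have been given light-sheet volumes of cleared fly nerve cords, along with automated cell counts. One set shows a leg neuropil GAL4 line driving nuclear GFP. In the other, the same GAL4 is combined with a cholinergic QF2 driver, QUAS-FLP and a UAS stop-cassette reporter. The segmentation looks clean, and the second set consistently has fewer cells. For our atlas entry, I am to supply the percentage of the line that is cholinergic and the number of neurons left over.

Dividing or subtracting would assume that every cell in the second set belongs to the population counted in the first. These are different animals with different reporters, so I have not shown that. Flip-out intersections can apparently label many cells outside the counted parent, enough for the transmitter classes to total nearly double it. Such cells would inflate my percentage and shrink my remainder, however good the segmentation. The evidence is limited and the cause unsettled, so I have no correction factor. Using QF2 and a light-sheet microscope leaves the assumption just as untested.

The measurement I need most is within the parent genotype. I will run ChAT in situ hybridisation on those cords, since the antibody marks cell bodies poorly. For each animal, the cholinergic fraction is the number of cells with both GFP and ChAT signal divided by all GFP cells. The GFP cells without that signal give me a legitimate remainder.

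To learn what the intersection contains, I will also do the following.

1. I will count the parent and its cholinergic, GABAergic and glutamatergic intersections with matched clearing, imaging and segmentation.
2. I will add the three intersection counts. An excess over the parent beyond counting error means overlap, outside cells or both. Agreement proves little, because missed cells can cancel extra ones.
3. I will stain all three for GABA, to measure purity in the GABAergic intersection and overlap in the others. If mutually exclusive classes still outnumber the parent, I will suspect outside labelling.
4. I will compare positions, brightness and, where visible, projections, and look for leak in controls lacking FLP.

If the atlas entry is due first, it will list each count with its genotype, spread and sample size. The percentage and remainder will have to wait.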